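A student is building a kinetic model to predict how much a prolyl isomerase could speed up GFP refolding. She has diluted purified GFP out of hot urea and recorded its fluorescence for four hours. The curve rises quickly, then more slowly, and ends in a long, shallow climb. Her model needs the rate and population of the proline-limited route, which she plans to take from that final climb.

How does this curve arise? Mature molecules light up on refolding, while apparently immature ones must also form a chromophore. Even without deliberate reduction, maturation typically supplies 10–20% of recovery, near 0.02 min⁻¹.

How can she identify the final climb? She should fit three exponentials and compare the slowest rate with the reoxidation rate of the same GFP denatured with 5 mM dithionite. Agreement supports maturation.

What enters her model if they match? She should use the middle rate and the fraction A2/(A1 + A2), calculated from the two faster amplitudes. The final climb would understate the proline-limited rate roughly eightfold.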